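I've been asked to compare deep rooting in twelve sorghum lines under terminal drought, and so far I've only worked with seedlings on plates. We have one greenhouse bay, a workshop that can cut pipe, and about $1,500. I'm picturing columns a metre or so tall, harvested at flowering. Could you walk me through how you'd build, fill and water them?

I'd use 15 cm PVC drainpipe cut to 1.5 m, since sorghum can reach a metre well before flowering, hiding differences between lines. Thin-walled pipe should let you afford about 48 columns, giving four randomised blocks, all droughted. If you need watered controls, test fewer lines.

Line each with polythene sleeving, perforated at the bottom, over mesh and a drilled cap. Sleeve the spares too, as bare PVC can leave wick-watered soybean stunted and shallow-rooted. That may not hold for top-watered sorghum, but compare lined and bare pipes before going without. Paint the pipes white and strap them to a rack, as each will weigh about 50 kg wet.

Fill with two parts washed sand to one part sieved loam, plus about 3 g per litre of controlled-release fertiliser. Pack weighed, slightly moist portions in 10 cm layers to about 1.4 g/cm³ dry density, roughening between layers. Calcined clay washes off more easily but costs more, and some products may harm plants, so grow a few to maturity in it first.

Water until they drain, leave two days and weigh. Sow three seeds, thin to one and cover with gravel. Water regularly for four to five weeks, then refill to the starting weight and stop. Weigh weekly with a hanging scale, giving equal small drinks if plants stay rolled at dawn.

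As each line flowers, record the date, slide out the sleeve and wash 25 cm sections over a 0.5 mm sieve. Compare root length below 75 cm alongside shoot mass. Start a few spare columns three weeks early to check drying speed and root depth.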